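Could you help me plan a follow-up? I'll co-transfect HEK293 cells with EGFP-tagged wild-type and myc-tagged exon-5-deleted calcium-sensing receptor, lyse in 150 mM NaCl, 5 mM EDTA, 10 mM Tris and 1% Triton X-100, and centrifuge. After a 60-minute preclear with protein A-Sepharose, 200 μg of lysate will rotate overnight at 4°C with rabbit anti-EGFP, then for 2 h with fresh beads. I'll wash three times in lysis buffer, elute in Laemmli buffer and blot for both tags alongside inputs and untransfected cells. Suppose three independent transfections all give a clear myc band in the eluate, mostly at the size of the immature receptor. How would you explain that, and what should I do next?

The immature size is the clue. This receptor forms disulfide-linked dimers in the endoplasmic reticulum, so the variant most likely pairs with wild type there and largely fails to mature. Could it simply be sticking to the Sepharose? Preclearing with the same resin depletes bead-binding material, and three Triton washes remove loosely held protein, so that is an unlikely source of a clear band. I would read this as association between the receptors.

Next, confirm that the band is Endo H-sensitive and run the reciprocal pull-down, with single transfections as routine controls. Then use surface biotinylation and calcium dose-response curves to ask whether the variant holds wild type inside the cell and weakens signalling.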